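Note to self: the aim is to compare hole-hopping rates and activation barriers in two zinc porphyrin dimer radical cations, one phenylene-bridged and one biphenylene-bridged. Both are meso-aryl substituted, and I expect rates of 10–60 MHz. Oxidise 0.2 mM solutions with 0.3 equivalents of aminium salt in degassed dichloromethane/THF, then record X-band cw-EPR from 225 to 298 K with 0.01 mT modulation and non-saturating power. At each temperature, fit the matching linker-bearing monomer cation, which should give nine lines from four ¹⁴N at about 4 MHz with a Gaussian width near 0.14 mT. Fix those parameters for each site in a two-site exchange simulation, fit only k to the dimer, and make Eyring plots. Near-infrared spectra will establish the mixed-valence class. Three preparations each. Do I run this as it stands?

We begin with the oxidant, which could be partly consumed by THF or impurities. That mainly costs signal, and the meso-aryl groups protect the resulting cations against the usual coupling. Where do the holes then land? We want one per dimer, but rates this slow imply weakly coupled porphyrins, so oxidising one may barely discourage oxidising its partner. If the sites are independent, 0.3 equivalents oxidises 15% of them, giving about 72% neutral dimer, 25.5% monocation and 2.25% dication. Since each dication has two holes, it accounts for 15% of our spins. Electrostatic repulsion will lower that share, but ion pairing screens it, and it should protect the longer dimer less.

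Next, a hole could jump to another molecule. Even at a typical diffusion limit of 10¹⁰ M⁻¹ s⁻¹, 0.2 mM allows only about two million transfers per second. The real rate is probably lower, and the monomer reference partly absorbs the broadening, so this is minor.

Borrowing the monomer's width also assumes that hopping leaves it alone, so we need to know what produces it. Tumbling averages anisotropy in solution, and a Gaussian shape suggests many small unresolved couplings. The pyrrole, aryl and linker protons are obvious candidates. A hole that changes porphyrin changes protons as well as nitrogens, so their contribution can narrow by up to √2, from 0.14 to 0.10 mT.

Are we hopping fast enough for that? A width of 0.14 mT is about 4 MHz, or 25 million radians per second, comparable to our rates. The averaging should therefore vary across the temperature series. A fixed Gaussian cannot follow it, leaving k to absorb the error in all three preparations. We cannot yet say how far the barriers would move.

So we should change the analysis. We measure the proton couplings by frozen-solution ENDOR of each monomer and dimer, and put the largest isotropic ones into the exchange model alongside nitrogen. At each temperature we refit the monomer's residual width with those protons included, so they are not counted twice, then fix it and fit k. For the dications, we run each dimer once at 0.1 equivalents, where their statistical share is 5%, and adopt that loading if k shifts.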